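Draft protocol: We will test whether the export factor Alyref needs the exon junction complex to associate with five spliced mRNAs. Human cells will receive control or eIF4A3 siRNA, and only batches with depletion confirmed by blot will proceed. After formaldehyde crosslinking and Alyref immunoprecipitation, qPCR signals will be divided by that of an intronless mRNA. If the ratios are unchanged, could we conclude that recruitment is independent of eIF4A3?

Comments: The usual objection to a flat result is failed knockdown, but the blot requirement covers that.

More troubling is a reference presumed to be beyond the treatment's reach. When a comparator shifts in the same direction as the test sample, the contrast understates the change. Something similar happens in scoring variants of the enzyme EZH2: empty-vector cells retain some methylation, possibly through a related enzyme, so using them as zero hides weak activity.

Here, if depletion removed Alyref proportionally from targets and reference, every ratio would be preserved. You would claim independence just when all six RNAs depended on eIF4A3.

Intronless mRNAs cannot be presumed unbound. Both eIF4A3 and Casc3 crosslink to them as a class, and depleting eIF4A3 reduces their association with Alyref. Evidence from different labs is mixed, so establish how yours behaves:

1. Split each lysate into input, Alyref pull-down and an equal amount of matched control antibody.
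2. Measure the targets and two or three intronless mRNAs in all three, with no-RT controls.
3. Calculate percent input from each condition's own input, then enrichment over the same amplicon's control.
4. Compare conditions transcript by transcript, accepting a negative only if it stays near the control with and without depletion.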